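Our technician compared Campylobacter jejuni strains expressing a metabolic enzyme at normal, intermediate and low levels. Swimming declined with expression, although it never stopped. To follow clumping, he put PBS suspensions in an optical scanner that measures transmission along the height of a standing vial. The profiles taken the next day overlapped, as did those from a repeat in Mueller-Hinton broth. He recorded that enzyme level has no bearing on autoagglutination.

Agreement between those two media does not settle the matter, since both can mask a partial flagellar defect. Even a precise scanner cannot separate strains that settle alike. He should prepare the series at OD600 1.0 in Mueller-Hinton broth supplemented with 0.002% Tween-20, which can expose the difference, and compare clearing near the surface after 24 undisturbed hours. Waiting a second day may erase the gap. This formulation is not established across genes, so he should run the original media alongside it and count flagella by electron microscopy before calling them normal.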